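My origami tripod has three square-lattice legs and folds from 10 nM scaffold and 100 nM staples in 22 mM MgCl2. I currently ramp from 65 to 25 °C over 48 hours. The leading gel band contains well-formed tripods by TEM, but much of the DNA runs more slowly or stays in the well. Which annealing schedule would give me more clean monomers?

Most people would stretch the ramp, but extra warm time probably just joins finished tripods together. Yours may fold within 1–4 hours, partly above 60 °C. Find out by denaturing at 67 °C and tracking 350 nm scattering, cooling one degree per 30 minutes. Keep the steps where intensity rises strongly, with dwells long enough to plateau. Then run 15 minutes at 67 °C, those steps, and a quick drop to 4 °C. Evidence spans few designs and scattering cannot distinguish aggregates, so repeat your gel and TEM.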